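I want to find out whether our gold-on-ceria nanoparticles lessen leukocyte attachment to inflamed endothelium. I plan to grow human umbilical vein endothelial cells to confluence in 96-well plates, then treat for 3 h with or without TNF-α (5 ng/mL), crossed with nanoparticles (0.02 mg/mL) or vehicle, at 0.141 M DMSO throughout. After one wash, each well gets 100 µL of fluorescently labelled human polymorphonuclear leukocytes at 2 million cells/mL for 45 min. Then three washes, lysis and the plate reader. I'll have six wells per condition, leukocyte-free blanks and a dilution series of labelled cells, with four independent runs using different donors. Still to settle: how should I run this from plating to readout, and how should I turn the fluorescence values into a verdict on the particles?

Let's ask what else each ingredient does. Our DMSO is about 1%, which can mildly dampen inflammatory signalling, but it is matched throughout and should leave a clear TNF response. Gold and ceria can absorb light or quench dye, but we add only about 2 µg per 100 µL and wash four times, so appreciable signal loss is unlikely. Particles could also adsorb TNF, although serum proteins should largely outcompete it.

We grow early-passage cells to confluence on gelatin, then treat for 3 h in serum-containing medium with freshly dispersed particles. Meanwhile, we label fresh leukocytes with calcein-AM and wash them. After the single wash, we add 200,000 per well for 45 min at 37°C, wash gently three times with warm buffer containing calcium and magnesium, confirm intact monolayers, lyse and read at about 485/520 nm. Spiking standards into particle-treated and vehicle-treated monolayer lysates checks quenching.

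We subtract matching blanks and convert fluorescence to cell numbers using each donor's curve. Averaging the six wells, we calculate TNF minus unstimulated adhesion with and without particles, then compare those increments across the four paired runs. The particles lessen attachment if stimulated adhesion falls and the increment shrinks, with a confidence interval excluding zero and monolayers intact.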